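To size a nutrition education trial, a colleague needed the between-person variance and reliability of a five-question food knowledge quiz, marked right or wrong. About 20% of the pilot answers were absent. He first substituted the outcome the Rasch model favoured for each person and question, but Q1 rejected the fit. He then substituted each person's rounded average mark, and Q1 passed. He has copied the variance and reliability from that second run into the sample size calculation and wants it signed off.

Neither run should feed the calculation. The first made every substituted mark follow rigidly from the recorded ones. Q1 reads such rigidity as misfit even once parameters are re-estimated, so a valid quiz would often fail. That rejection was no reason to go looking for a rule that passes.

The second run makes people look more consistent and more extreme than they are. Rounded personal averages can leave Q1 untroubled while roughly doubling latent variance and inflating both reliability and scalability H. The trial's size would rest on distorted inputs.

He should redo the work in four stages.

First, he should estimate the model from the recorded marks alone by marginal maximum likelihood, taking H from tables of question pairs. This supplies the variance and difficulties, with little bias if omissions are random. Reliability will be lower than for complete quizzes, and Q1 will raise somewhat more false alarms than its stated level.

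Second, if his planning software demands filled rows, he should sample each absent mark as correct with probability 1/(1 + exp(δ − θ)), where δ is difficulty and θ is ability. Only participants with three or more recorded marks qualify, and the rest keep just the marks they have. Reported difficulties still come from the first stage.

Third, he should retest fit among those who answered everything, without borrowing their estimates. If less knowledgeable people omit more, which the pilot cannot disprove, this subgroup overstates average ability.

Fourth, he should simulate pilots from the fitted model and erase 20% of marks, both haphazardly and mainly at low ability. After rerunning everything, he should compare rejections, H, reliability, variance and difficulty spread against the intact versions. The magnitudes above have a slim evidence base, and ability-related omission this heavy may bias any of these approaches, so he should calculate sample sizes under both scenarios.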